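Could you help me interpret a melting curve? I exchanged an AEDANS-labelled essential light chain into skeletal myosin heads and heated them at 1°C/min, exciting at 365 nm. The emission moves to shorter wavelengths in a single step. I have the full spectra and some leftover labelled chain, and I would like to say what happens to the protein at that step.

Use the leftover chain first. Record its spectrum and that of unheated labelled heads in the same buffer, and compare their 450 nm to 535 nm intensity ratios. A blue shift suggests burial, but AEDANS can be bluer on the free chain than on the bound one. Next, heat the chain alone. If its ratio starts higher and stays flat, your step most likely reports release from the heavy chain as the regulatory domain melts. Evidence for this direction is limited, so trust your own spectra. If they match, release alone cannot explain the step.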